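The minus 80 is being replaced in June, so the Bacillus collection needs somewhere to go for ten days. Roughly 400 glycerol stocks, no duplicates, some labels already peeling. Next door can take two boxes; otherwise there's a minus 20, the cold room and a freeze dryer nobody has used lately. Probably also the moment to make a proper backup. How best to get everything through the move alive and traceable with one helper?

Keep the originals at minus 80 if you possibly can. Four hundred tubes fill only four or five boxes, so ask facilities, other departments or the supplier about space or a loan freezer. Use next door's two boxes for the irreplaceable strains and any poor sporulators.

Failing that, most Bacillus glycerol stocks should survive ten days at minus 20, provided it has no automatic defrost. Trial a few spare aliquots now. Dry ice is colder and works well if you top it up, weekends included, in an insulated, vented chest somewhere well ventilated, never the cold room.

Start the inventory about six weeks ahead. Give each strain a unique number, record its box position and photograph the label before it falls off. Work on dry ice, one box at a time, with one of you handling tubes and the other recording and checking. Buy cryogenic labels made for already frozen tubes, since ordinary ones won't stick.

Make the backup before the move, at around 40 strains per batch. Scrape each stock without thawing it, streak on LB or TSA and grow overnight at 30 C. Check purity, setting mixed or doubtful cultures aside for attention, then grow in broth and freeze two 1 ml vials in 15 to 20% final glycerol. That adds eight to ten boxes, so include them in your space request. Ultimately, one set should live in another building.

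If space stays tight, well sporulated cultures on sealed agar slants keep for months in the cold room and give you independent insurance. I'd skip the freeze dryer for this move, as it needs testing and 400 strains is a lot for two people.

On moving day, carry the boxes on dry ice and log where each goes. Let the new freezer hold temperature for 24 to 48 hours and test its alarm before loading. Then streak a few strains from every box, keeping all temporary copies until those have grown.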